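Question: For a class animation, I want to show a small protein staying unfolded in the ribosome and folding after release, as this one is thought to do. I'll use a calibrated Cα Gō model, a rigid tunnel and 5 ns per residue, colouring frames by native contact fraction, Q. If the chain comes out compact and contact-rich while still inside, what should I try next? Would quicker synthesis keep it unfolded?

Best answer: Your synthesis rate sets both the time available for rearrangement and the traffic entering a bottleneck. When traffic enters faster than it can get through, the spacing shrinks, and close encounters multiply.

In your movie, the traffic is residues, and some of those encounters would be coloured as native structure. Speeding up could make the clump worse, and persuade you that this protein folds inside after all.

A chain grown too fast in a tunnel can gain contacts, apparently from piling up before it can diffuse out. Even a protein that folds after release needs time between additions to move along.

So try going slower. Compare 5 with 50 ns per residue, using about 30 independent runs each, and plot mean Q against length with error bars. If Q drops, compare 50 with 500 ns, and continue as needed. You can also pause growth at a compact frame, where contacts due to crowding should fade. Animate the shortest interval whose profile matches the one ten times slower.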